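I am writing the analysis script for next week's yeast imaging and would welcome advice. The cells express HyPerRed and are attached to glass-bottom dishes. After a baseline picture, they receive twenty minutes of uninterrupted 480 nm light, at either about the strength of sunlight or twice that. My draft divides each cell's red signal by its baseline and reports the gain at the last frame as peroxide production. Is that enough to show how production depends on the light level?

Your draft would probably report that light lowers peroxide, and that stronger light lowers it more, even while peroxide is rising. Blue light bleaches this red sensor. Brightening by oxidation is capped at about twofold, but bleaching keeps going. Expect a plateau near 1.0 for roughly two minutes, followed by a steady fall that is steeper under the stronger lamp. The peroxide signal lies in how much less the sensor falls than a probe that cannot respond.

1. Prepare dishes of cells expressing the peroxide-insensitive C199S variant. Image them at both light levels, with exactly the sensor's settings and timing. Do not substitute a decay curve fitted to the active sensor, because the fit would absorb real signal.
2. For every cell of both strains, take the median fluorescence and calculate f(t) = F(t)/F(before).
3. Average the C199S values separately for each frame and light level.
4. For each sensor cell, calculate R(t) = f_sensor(t)/mean[f_C199S(t)], using the matching average. Purely as arithmetic, a sensor at 0.65 over a control at 0.50 gives 1.3, despite a 35% raw loss.
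5. Plot mean R with its uncertainty next to the uncorrected curves of both probes. R should rise above 1, and further under stronger light.
6. Test sensor against control on the per-cell f values, before correction. Use a Mann–Whitney test if bright cells skew the distribution.
7. Add 0.4 mM peroxide under minimal illumination and confirm that only the active probe responds. If you have a strain lacking the oxidase Pox1, check that its corrected light response is smaller while its response to added peroxide remains.

Report R as a relative change, since it is not a concentration, and state the assumption that both probes bleach alike. The expected shape has only narrow support, so measure the plateau length and fading rate in your dishes. Allow for an initial upward jump only if your controls show one.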